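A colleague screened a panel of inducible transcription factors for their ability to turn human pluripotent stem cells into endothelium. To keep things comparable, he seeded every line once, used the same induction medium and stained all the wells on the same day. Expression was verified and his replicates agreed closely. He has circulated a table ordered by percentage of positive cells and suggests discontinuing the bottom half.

The cut is premature, because identical treatment can suit one factor and suppress another. Close replicates will simply repeat that bias. SOX17 may give only a few percent VE-cadherin-positive cells when left in place, yet approach half after a sparse passage. ETV2 may convert roughly one cell in three in LaSR basal and nine in ten in plain DMEM/F12.

He should rescreen the panel in both of those media and mTeSR, keeping other additions constant. Within each medium, one set of wells should remain untouched. A matching set should be dissociated with Accutase on day 2 and transferred to laminin-511 fragment at about 18,000 cells/cm², with 5 µM Y-27632 and uninterrupted doxycycline. Both need uninduced controls.

The revised table should show VE-cadherin, CD34 and CD31 individually, alongside converted cells per starting cell. Passaging is supported mainly for SOX17 and will not necessarily help every factor or line, which is why both sets are needed. He can then discontinue candidates that remain poor across these conditions and at other densities and induction lengths.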